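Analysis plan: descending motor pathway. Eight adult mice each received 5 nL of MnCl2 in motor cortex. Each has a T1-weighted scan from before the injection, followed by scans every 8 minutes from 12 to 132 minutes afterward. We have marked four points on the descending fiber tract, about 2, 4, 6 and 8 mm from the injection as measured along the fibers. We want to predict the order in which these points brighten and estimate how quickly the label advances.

The scans all fall within roughly the first two hours, while Mn(II) is still making its way down the tract. At about 5 mm/h, it would reach the four points after roughly 24, 48, 72 and 96 minutes, plus any delay for uptake.

Distance becomes a poor guide when scans are taken long after arrival. Between 6 and 24 h, a nanoliter deposit empties, so even brainstem targets can fade while nearer regions fed through relays keep gaining. Our series ends long before that stage and follows the leading edge along a single tract. We will therefore make the ordinary prediction that farther points brighten later.

1. We will align each animal's images and normalize their intensities to tissue far from the pathway.
2. We will locate the dark injection core near 30 minutes and measure each path length from it.
3. We will place a region about 0.3 mm wide at each point. We will inspect adjacent tissue, especially at the nearest point, for diffuse spread from the deposit.
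4. We will calculate percent enhancement as 100 × (S(t)/S(pre) − 1), where S is mean regional intensity and S(pre) is its value before injection.
5. We will define onset as the first of two consecutive scans in which enhancement exceeds three standard deviations of the fluctuation in unlabeled tissue. Points that never cross this threshold will be reported as undetected by 132 minutes.
6. We will regress onset time on path length, with animal as a random effect. The reciprocal of the slope gives the apparent speed, and the intercept absorbs the uptake delay.

The 5 mm/h figure comes from optic nerve, so our estimate may differ. Weak signal also takes longer to cross a threshold, and we will repeat the fit with a lower one to see how much this matters.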